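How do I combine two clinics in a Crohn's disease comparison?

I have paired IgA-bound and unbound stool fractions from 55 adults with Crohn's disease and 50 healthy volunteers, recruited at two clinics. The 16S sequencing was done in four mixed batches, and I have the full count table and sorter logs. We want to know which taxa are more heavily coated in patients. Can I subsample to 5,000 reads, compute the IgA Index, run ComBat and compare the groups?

Clinic can simply go in the model. What your plan misses is a variable within each person: how many reads the bound fraction received relative to the unbound one. This can shift the index despite equal subsampling, creating or hiding a disease association, and ComBat does not address it.

**Capture it first.** Using totals from before subsampling, add rel_depth = log2(bound reads / unbound reads) to your metadata. Graph it by diagnosis and batch. Compare it with the cell counts and IgA+ percentages in your logs, as it might partly reflect true coating.

**Score the taxa.** After subsampling, compute −(log pos − log neg) / (log pos + log neg), where pos and neg are the bound and unbound proportions plus a pseudocount. Retain taxa found in over a quarter of the samples in every batch.

**Test whole profiles.** With Euclidean distances, use PERMANOVA to assess rel_depth and batch, then ask what diagnosis explains beyond them. Restrict permutations to within batches.

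**Model each taxon.** Use index ~ diagnosis + rel_depth + batch + clinic + age + sex, with false discovery rate correction. The scores are far from normal, so bootstrap the hits, and look for a consistent sign across batches.

**Challenge the hits.** Report estimates both with and without rel_depth, and plot scores against it separately for patients and volunteers. A convincing hit survives adjustment, restriction to similarly imbalanced samples, removal of zeros, and rescoring as log2(pos/neg) with a half-read pseudocount.

Zeros matter because, with a pseudocount of 0.0000001, one read in 5,000 against none scores 0.31, while 0.2% against 0.1% scores just 0.05. Dropouts from shallow libraries may therefore explain the depth effect, although this is unproven.

Should patients and volunteers occupy nearly separate ranges of rel_depth, adjustment cannot rescue the comparison. Resequence to even out the pairs, or state that it is confounded.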